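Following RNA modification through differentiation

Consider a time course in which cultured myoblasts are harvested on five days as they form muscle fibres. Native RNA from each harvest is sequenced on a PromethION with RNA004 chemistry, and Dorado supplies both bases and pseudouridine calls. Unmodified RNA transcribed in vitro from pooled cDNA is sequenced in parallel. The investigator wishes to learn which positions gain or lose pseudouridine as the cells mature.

Each time point should be scored from the modification calls. Plotting U-to-C errors, as was customary with RNA002, can give a flat line at a heavily modified site, because RNA004 basecalling mostly reads pseudouridine as U. Greater depth cannot restore that signature. Adding C reads to the modified total also admits variants and mapping errors.

After variants are removed, the quantity to follow is:

Adjusted occupancy = M / (M + K) − F.

Here M and K are reference-matching reads classified as modified and canonical, and their sum must be at least 20. F is the false-positive rate in unmodified RNA for the 9-mer centred on the site, nine bases being the span of the pore model. All samples must share one model and set of thresholds.

Retain sites reaching 20% on any day, and follow their values throughout. High confidence requires separate evidence, such as chemical mapping of the same cells.

Laboratories have had mixed outcomes, and accuracy at partial occupancy is unestablished. Readers should sequence defined mixtures of modified and unmodified oligonucleotides before interpreting modest changes.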